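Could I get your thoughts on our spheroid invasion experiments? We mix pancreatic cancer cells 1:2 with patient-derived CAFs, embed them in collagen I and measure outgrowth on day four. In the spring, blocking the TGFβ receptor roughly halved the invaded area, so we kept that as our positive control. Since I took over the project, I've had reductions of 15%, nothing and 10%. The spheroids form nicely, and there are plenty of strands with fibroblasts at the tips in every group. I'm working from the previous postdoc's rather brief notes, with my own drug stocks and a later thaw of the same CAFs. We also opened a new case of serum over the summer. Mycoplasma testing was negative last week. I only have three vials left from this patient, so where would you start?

I would start with your inhibitor stock, which is both a likely culprit and testable without using any CAFs. Keep those three vials frozen for now.

1. Check the drug. Confirm the compound, final concentration and dosing schedule with the postdoc if possible, since pretreatment, drug in the gel and refeeding often go unrecorded. In any TGFβ-responsive line, compare your stock with fresh compound, pretreating for an hour before adding 2 ng/ml TGFβ1 for another hour, then blot for phospho-SMAD2. If only the fresh drug blocks it, replace your stock. Also count the gel volume when calculating doses. The blot will miss an overdose, and some inhibitors, such as LY2109761 above about 10 µM, can drive collagen remodelling by fibroblasts while SMAD stays blocked. This may not extend to invasion, but if your dose is high, try threefold dilutions on spheroids made with your current CAFs.

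2. Compare sera. Check whether the new case is a different lot, because more LPA or PDGF could sustain invasion despite receptor blockade. Test any remaining spring serum against the new one, with and without verified inhibitor, and include 1 to 2% serum. Recovery in old or reduced serum gives you a practical fix.

3. Then consider the CAFs. Extended culture can select cells that depend less on TGFβ, and leading strands does not prove they still respond to it. Compare passage numbers with the spring records. If drug and serum check out, thaw the earliest vial, bank more at the first expansion and compare it with your current culture.

While the blot runs, reanalyse some spring images alongside yours with identical settings, comparing absolute invaded areas. This catches differences in scoring, such as measuring cancer cells alone versus all outgrowth. Greater vehicle invasion now would suggest an extra stimulus, whereas less suggests that the TGFβ-dependent part has been lost.

If an early thaw also resists, try treating the CAFs for three days before forming spheroids. Meanwhile, 10 to 25 µM GM6001 is a reasonable substitute control for collagen invasion, although it says nothing about TGFβ dependence.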